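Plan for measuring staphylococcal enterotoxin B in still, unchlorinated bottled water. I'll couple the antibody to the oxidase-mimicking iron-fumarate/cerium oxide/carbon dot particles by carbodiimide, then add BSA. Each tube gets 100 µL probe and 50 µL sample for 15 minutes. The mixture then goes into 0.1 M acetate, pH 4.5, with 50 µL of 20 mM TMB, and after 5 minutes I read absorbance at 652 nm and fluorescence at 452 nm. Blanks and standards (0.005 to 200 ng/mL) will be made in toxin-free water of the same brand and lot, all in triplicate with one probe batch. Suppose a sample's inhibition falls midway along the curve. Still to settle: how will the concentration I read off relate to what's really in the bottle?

Both of your readouts respond to how much TMB is oxidised in five minutes. Bound toxin hinders the particles, so absorbance at 652 nm falls and fluorescence at 452 nm recovers. Anything else that slowed the catalyst or reduced the blue product would look like toxin in both channels, while an oxidant would hide it.

There are few candidates in this water. It has no chlorine to oxidise TMB, and should contain very little protein or reducing material. Bicarbonate, at roughly a few millimolar or less in 50 µL, cannot appreciably shift 0.1 M acetate. Minerals might affect the particle surface slightly, but your blanks and standards contain the same ones. To mimic mid-curve inhibition, an interferent would have to differ substantially between bottles of one lot, which is unlikely. A bottle without toxin should therefore read like the blank.

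Dilute protein can also stick to plastic, and losses from the standards would make samples read high. This matters mainly at the lowest concentrations, and fresh dilutions in low-binding tubes should keep it small around the middle of your range.

The concentration you read should therefore be a fair estimate of the toxin dissolved in the bottle's water, with no substantial bias expected in either direction. Samples and standards undergo the same dilutions, so no correction is needed if you plot the standards by their concentration in the original 50 µL. The middle of the curve is its most reliable part, although with such a wide logarithmic range the uncertainty is best reported as a fold range.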